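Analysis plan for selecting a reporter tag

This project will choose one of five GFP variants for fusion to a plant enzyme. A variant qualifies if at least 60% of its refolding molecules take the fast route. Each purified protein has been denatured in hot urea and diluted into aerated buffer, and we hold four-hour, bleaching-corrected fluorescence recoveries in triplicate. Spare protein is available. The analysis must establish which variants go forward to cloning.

We will fit three exponentials with free rates, retaining the slowest only where supported. That phase may reflect chromophore maturation in immature protein, typically 10–20% of recovery, and counting it as folding could wrongly disqualify a variant. For each candidate, we will also denature with 5 mM dithionite and measure reoxidation after dilution into aerated, dithionite-free buffer. Where this rate matches the slowest phase, we will exclude its amplitude and apply the threshold to A1/(A1 + A2), using the fast and middle amplitudes. Mismatches will prompt checks for aggregation or trapped intermediates.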